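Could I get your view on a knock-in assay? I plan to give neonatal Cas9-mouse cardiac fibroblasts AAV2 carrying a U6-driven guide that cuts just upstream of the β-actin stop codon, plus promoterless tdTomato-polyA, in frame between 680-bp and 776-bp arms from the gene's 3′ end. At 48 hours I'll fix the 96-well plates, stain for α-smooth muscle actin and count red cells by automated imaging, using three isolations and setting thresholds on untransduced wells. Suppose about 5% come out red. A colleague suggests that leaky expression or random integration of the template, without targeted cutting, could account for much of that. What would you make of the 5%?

I start by asking how this template could turn a cell red without reaching the β-actin locus. The arms come from the gene's 3′ end, so they don't carry its promoter. AAV terminal repeats have weak promoter activity, and U6 can support some polymerase II transcription, so episomes could make a little RNA. That RNA would still need a usable start codon in frame with tdTomato. Untransduced wells wouldn't reveal this background, but I'd expect it to be dim beside expression from one of the cell's strongest genes. It would matter mainly with a very high vector dose and a threshold barely above autofluorescence.

Random integration has a harder job. To explain even half the signal, it would have to give productive expression in one cell in forty within 48 hours. Only a small fraction of transduced cells integrate AAV, and few of those insertions would capture an active promoter in the right orientation and yield translated protein. AAV can also recombine at the correct locus without a cut, but typically in well under 1% of cells. My rough estimate for all these routes together is a few tenths of a percent or less. By contrast, a few percent is quite plausible for cut-stimulated repair in dividing fibroblasts supplied with an AAV donor.

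The images offer a useful check. A direct β-actin fusion should decorate stress fibres and the cortex, whereas stray tdTomato should mostly be diffuse.

I'd therefore read the 5% as predominantly real, Cas9-dependent knock-in, and I doubt your colleague's mechanisms explain much of it. It measures cells expressing the tag at 48 hours, rather than edited alleles, and may miss recently edited cells. The same donor with a non-targeting guide, at matched dose, would put a number on the background, and junction sequencing would confirm the expected joins.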